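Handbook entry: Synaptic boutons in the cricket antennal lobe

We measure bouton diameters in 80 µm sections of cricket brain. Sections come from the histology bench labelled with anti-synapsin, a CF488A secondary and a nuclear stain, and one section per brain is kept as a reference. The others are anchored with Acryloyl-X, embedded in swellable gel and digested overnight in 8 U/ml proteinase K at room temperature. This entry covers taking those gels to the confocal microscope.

Gels put straight into water may show too few boutons, with poorly defined edges. Processing destroys some fluorescence, and swelling 3.3-fold dilutes the rest about 36-fold. Stain them a second time first, allowing at least four extra days.

1. Wash in PBS, so that leftover protease does not attack the new antibodies.
2. Repeat anti-synapsin at its original strength and duration: 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum, for two days at 4 °C. Digestion does not necessarily remove every binding site.
3. Wash, then apply secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C. This supplies fresh dye and can brighten the image substantially.
4. Wash, then expand through six 15-minute water changes. Delaying the restaining until afterwards has no clear advantage.
5. Divide bouton diameters by each gel's expansion factor, because swelling varies. The factor is mean expanded over mean reference nuclear diameter, using ten nuclei of one cell type per section.

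Support for restaining is qualitative and comes from honeybees, so initially process a once-stained gel and a no-primary control alongside.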